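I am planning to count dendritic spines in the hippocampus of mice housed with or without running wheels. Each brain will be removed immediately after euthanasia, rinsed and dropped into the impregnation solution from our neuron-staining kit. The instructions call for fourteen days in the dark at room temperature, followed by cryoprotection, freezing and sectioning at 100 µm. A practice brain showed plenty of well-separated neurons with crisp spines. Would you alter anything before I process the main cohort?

Keep the room-temperature schedule in your kit. The time to depart from it is when brain has been frozen unfixed and then thawed for Golgi-Cox staining. Such tissue digests itself quickly in a warm jar, losing neurons and spines, and is better impregnated for about 30 days in ice water.

Your brains enter the solution fresh and are frozen only after impregnation, so no thawed tissue is waiting for the stain to reach it. A benefit from chilling has not been established for fresh brain, and cold would slow filling and might shorten the dendrites you can follow.

Immerse each brain promptly, protect it from light, and renew the solution as the manufacturer directs. After fourteen days, cryoprotect, freeze, section and develop as you did in practice. Put runners and controls in every batch, and code the slides before counting.

Record spines per 100 µm on comparable dendritic segments, matching the hippocampal subfield and depth. Exclude any stained vessels from your tracings, and compare the groups using one average per mouse.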